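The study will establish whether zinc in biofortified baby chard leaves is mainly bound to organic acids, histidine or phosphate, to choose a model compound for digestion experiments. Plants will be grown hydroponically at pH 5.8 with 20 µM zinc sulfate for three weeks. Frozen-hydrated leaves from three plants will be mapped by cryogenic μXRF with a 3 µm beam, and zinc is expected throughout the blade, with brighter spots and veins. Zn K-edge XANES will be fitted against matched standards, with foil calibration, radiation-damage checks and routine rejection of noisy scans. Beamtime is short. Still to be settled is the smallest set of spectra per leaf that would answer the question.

The model compound should represent most of the zinc in the leaf, so the number of spectra depends on how much of that zinc each one samples. Changes in binding caused by drying or irradiation are already addressed by frozen-hydrated handling and damage checks. Self-absorption should be minor at leaf zinc concentrations. Similarity among standards will limit discrimination between citrate and malate, but matched references should reasonably distinguish the three broad ligand classes if one clearly dominates.

The choice of measurement positions matters more. With little beamtime, the natural minimum is a bright spot, a vein and a point on the blade. Yet brightness reflects local concentration and tissue thickness, and says little about a region's share of the total. For illustration, spots ten times brighter than their surroundings but covering two percent of the area would hold only about a sixth of the zinc. The faint blade would contain the rest, and its scans are the ones most likely to be rejected as noisy. A convincing phosphate result could therefore come either from a leaf dominated by phosphate or from a few deposits within a leaf dominated by organic acid complexes. Agreement among three plants would not distinguish these cases, because the same selection would operate in each.

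Many points weighted by the maps could resolve this, but slowly. Grinding each mapped leaf under liquid nitrogen and measuring the frozen powder with a broad or rastered beam weights every pool by its zinc content. It sacrifices location, which the maps already record and the digestion experiments do not require.

The plan is therefore one bulk spectrum per leaf, three in total, with the powder kept frozen throughout so that zinc cannot exchange ligands. Each spectrum will be built from repeated scans, with weak scans averaged instead of discarded for counting noise alone. This is likely to identify a dominant ligand class if one exists, although a nearly even mixture could not be ranked with confidence.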